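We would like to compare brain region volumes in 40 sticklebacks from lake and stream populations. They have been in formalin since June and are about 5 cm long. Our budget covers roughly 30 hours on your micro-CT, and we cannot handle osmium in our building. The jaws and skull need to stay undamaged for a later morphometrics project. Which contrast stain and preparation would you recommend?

I'd use phosphate-buffered Lugol's iodine. Ordinary Lugol's acidifies, shrinking brains and demineralising bone. Phosphotungstic acid is also acidic and penetrates slowly, while alcoholic iodine causes more shrinkage.

Before staining, remove both lenses through small cuts at the corneal margin, leaving the eye cups and skull intact. Lenses absorb enough iodine to cast streaks that can obscure nearby brain boundaries.

Wash in PBS for two days, then stain in 0.5% iodine and 1% potassium iodide in 0.1 M phosphate buffer, pH 7.2. Allow 50 ml per fish, rocking in darkness and changing every two days, or sooner if it pales. Pilot two spares at three, five and seven days, then treat all fish identically, mixing populations across batches.

Scanning heads at about 10 µm for 30 minutes each uses 20 hours. Spend the remainder on the pilot and quick, batched skull scans before staining, because iodine makes bone hard to segment. If your formalin was unbuffered, check for existing mineral loss. Afterwards, destain with 2% sodium thiosulfate.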